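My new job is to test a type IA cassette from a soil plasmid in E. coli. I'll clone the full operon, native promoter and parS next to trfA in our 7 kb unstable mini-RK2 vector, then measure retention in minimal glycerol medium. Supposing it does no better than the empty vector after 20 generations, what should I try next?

I'd be tempted by a stronger promoter, but the cassette's position bothers me more. It puts a loading point for a sliding protein beside a gene the plasmid can't do without. Proteins that accumulate along flanking DNA can suppress its expression, and making more of them could worsen matters.

If ParB reaches trfA, poorer replication might cancel better segregation, and I'd abandon a perfectly good cassette. Terminators wouldn't stop it.

My next construct will therefore have a symmetric, high-affinity lac operator on either side of the operon and parS, with the backbone genes outside. It must also carry lacIq, since operators can fail without the extra repressor, and I'll grow it without IPTG. LacI probably obstructs spreading, although that is inferred from retention. I'll compare cassette and empty vectors with and without lacIq, and check copy number by qPCR. If my suspicion is right, the cassette's advantage should emerge only with lacIq.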